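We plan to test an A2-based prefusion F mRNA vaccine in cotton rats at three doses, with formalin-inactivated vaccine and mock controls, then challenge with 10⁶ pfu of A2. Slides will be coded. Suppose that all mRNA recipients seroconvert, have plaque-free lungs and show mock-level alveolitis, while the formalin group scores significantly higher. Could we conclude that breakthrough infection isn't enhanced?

Best answer: An insensitive pathology score is the usual objection, but your positive control would answer it.

My concern is that you are asking what happens when protection fails, under conditions where it may never fail. If responding almost guarantees protection against a matched challenge, even a severe test samples only successes. Your plaque-free rats would be those successes, so the conclusion would claim safety in a state that you never observed.

With A2-based Ad26 vaccine, raising A2 to 10⁶ pfu yields almost no seropositive breakthrough and tends to add background alveolitis. Breakthrough comes from RSV B Wash 18537 at 10⁵ pfu combined with marginal doses, 2×10⁵ to 6×10⁵ viral particles. That approach may suit mRNA, but needs its own pilot. Lower your dose in two- to threefold steps until about three quarters seroconvert, use that B challenge, and check that seropositive, infected animals appear. Then analyse their pathology separately.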